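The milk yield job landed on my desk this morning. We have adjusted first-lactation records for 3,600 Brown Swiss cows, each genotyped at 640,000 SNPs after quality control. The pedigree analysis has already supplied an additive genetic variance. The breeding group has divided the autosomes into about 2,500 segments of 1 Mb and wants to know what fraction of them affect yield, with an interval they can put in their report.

My first thought is a Bayesian window mixture on all the SNPs, with a uniform prior on that fraction, P. But I have nearly 180 SNPs per cow. With one common effect variance, almost every window could be included, probably because each has enough markers to fit noise. Chains could agree on that wrong answer. Separate window variances won't rescue me, since a tiny variance mimics exclusion and leaves P near its starting value.

The causal loci stay put whichever markers I use, so I can learn P from fewer markers and then hold it fixed.

1. I'll keep the W = 2,500 windows and thin to about 50,000 evenly spaced SNPs.
2. In an included window with m SNPs, each gets inclusion probability min(1, k/m), with k = 10.
3. I'll fit one common variance with prior mean Va/(H × P₀ × W × k), where Va is the additive variance, H is mean heterozygosity and P₀ is the starting value.
4. Starting chains at 0.04 and 0.4, I'll draw P at each iteration from Beta(1 + w, 1 + W − w), where w counts included windows.
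5. I'll distrust estimates that track their starts or approach one. Even thinned panels can inflate P when records are few, so I'll simulate traits with known P on our genotypes. If recovery fails, I'll thin further or report a range of assumed values.
6. I'll fix P at the pilot's posterior mean and fit all SNPs in the same windows, with k = 2 and the variance prior recalculated. Window-specific variances are now acceptable.
7. I'll repeat at the pilot's credible limits. If we narrow the windows, I'll keep P × W roughly constant.

My report should say that this rests on limited simulations of each stage separately, with recovery untested for real traits, rare variants and major genes.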